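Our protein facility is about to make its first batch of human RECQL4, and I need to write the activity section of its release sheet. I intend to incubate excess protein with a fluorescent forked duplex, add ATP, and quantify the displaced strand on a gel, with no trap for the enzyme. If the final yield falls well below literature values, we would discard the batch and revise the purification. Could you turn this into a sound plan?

The product band in such a gel is the net result of enzyme binding, unwinding, leaving and rebinding, less any strands that pair up again. Its final intensity therefore reflects the assay as well as the protein. For Hrq1, the yeast relative of RECQL4, even the order of mixing matters: preincubation with ATP gives about double the yield on short forks that preincubation with DNA does. This has not been established for RECQL4, but it is worth an afternoon's check before you throw protein away.

1. Look up the substrate, concentrations, temperature and starting reagent behind your reference value. Use the same fork.
2. Split one thawed aliquot between two sets of reactions. Preincubate one with ATP and MgCl2 and start it with fork. Preincubate the other with fork and MgCl2 and start it with ATP. This pairing is the most important addition to your plan.
3. Keep preincubation time, temperature and final concentrations identical. Follow your reference where it gives them. Otherwise, the Hrq1 conditions are a starting point: 5 min at 37 °C, with final concentrations of 100 nM enzyme, 2 mM ATP, 10 mM MgCl2 and 2 nM fork.
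4. Include a lane without enzyme to measure background and a heat-denatured lane to locate the product.
5. Take replicate time courses until both sets flatten. Calculate the fraction unwound as product signal divided by product plus duplex signal, and correct for background.
6. If ATP first gives no advantage, keep your original order. Pursue any low yield by checking for reannealing, inactive protein or ATP running out.
7. If ATP first gives more, adopt it for the facility's multiple-turnover yield test.

Print the mixing order next to every yield on the sheet, and release the batch if it matches the literature value when mixed the way that value was obtained.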